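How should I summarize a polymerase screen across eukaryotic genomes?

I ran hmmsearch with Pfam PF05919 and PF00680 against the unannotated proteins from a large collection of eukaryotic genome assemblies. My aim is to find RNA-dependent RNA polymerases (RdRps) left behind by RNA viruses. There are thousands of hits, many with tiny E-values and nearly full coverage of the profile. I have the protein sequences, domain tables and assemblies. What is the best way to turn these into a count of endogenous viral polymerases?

Best answer: First find out how many of those hits are reverse transcriptases (RTs). The alignments behind both profiles have included RT relatives, such as maturases and group II intron proteins, which abound in genomes. The profiles learned to recognize them, so tightening E-value or coverage cutoffs will not reliably remove them. A permissive search can overcount roughly tenfold. The RT share among very strong hits is not established, so measure yours.

1. Build a tree from each profile's source alignment, and identify RdRp and RT groups using members with established functions or domains.
2. If both occur, run hmmbuild on each group separately. If your release is clean, skip the split but still compare candidates against RTs.
3. Score every hit against both profiles, and subtract its RT bit score from its RdRp bit score. Keep positive differences, leaving near ties unresolved. This step matters most.
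4. Exclude survivors with a strong BLAST match to RT or an RT-like PalmScan core.
5. Require at least two further supports: a PalmScan RdRp core, a Foldseek bit score above 100 between the predicted structure and an RdRp, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to the nearest known RNA virus. These are heuristic cutoffs, and the tests are not independent.

Check the procedure with known RTs and RdRps withheld from profile building, and let their score differences define a near tie. Put RTs in your candidate tree too, since otherwise everything must land beside a virus.

Do not discard a candidate just because it matches uncharacterized host proteins. Some are unlabelled viral RdRps, so remove or prescreen such entries in negative controls as well.

Finally, report how many proteins survive each step, and use host flanking DNA to establish which are endogenous.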